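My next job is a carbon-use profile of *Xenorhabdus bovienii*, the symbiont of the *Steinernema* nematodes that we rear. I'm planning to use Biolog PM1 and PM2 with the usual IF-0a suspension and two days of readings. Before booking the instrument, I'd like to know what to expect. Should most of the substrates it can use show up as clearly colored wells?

I can't predict that yet. Its relative *Photorhabdus* respires poorly in IF-0a and doesn't use inorganic nitrogen in these assays, so usable substrates can look negative. For *Xenorhabdus*, that's a risk to check.

I'll run IF-0a beside ammonium-free modified M9 at 28°C, with identical dye, cell density, 0.05% Casamino Acids and 20 mM mannose, plus mannose-free blanks and unsupplemented IF-0a with mannose. If nothing responds, I'll check inoculum, viability and mannose use. If standard IF-0a gives strong color, I'll keep it. If it's weak, I'll try the complete supplemented M9 recipe before scoring negatives.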